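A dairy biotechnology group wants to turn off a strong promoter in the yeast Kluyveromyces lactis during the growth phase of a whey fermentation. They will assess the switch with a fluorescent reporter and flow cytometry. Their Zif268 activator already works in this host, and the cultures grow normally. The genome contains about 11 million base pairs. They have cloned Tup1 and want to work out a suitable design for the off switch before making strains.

Every fluorescence reading comes from a cell that managed to grow while the regulator had access to its whole genome. The design must therefore account for binding away from the reporter.

1. Treat the four bases as equally likely. A given position matches a site of length L with probability 1/4^L.
2. A genome of G base pairs offers about 2G positions across both strands, so the expected number of matches is N = 2G/4^L.
3. For Zif268, L is 9. Here N is 22 million divided by 262,144, or roughly 80. GC-rich sites will be rarer, while tolerance of mismatches adds many more.
4. Consider what happens at those sites. Extra activation may be harmless, whereas silencing one essential gene can stall division. A healthy activator strain therefore cannot justify simply swapping in Tup1. In Saccharomyces cerevisiae, Zif268 fused to Tup1 or the Sin3 C-terminus can prevent pickable colonies, even when moderately expressed from a centromeric plasmid.
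5. Repeat the calculation for TetR's 19-base operator. N falls to about 0.0001. Not every base is read strictly, so this is optimistic, but the margin is large. Consistent with this, the same domains on TetR allow S. cerevisiae to grow normally.
6. Accordingly, fuse TetR, a linker with an SV40 nuclear localisation signal, and Tup1, in that order. Use a moderate promoter, comparable to HAC1 in S. cerevisiae, and insert four tet operators into the target promoter.
7. Transform the final strain beside an empty-vector control, and confirm growth before scheduling cytometry.
8. Divide background-corrected fluorescence without repressor by that with repressor, using the operator-bearing promoter for both. Inspect single cells for an unrepressed subpopulation, and check reversal with 50 µM tetracycline.

The off-target mechanism is inferred, and neither outcome is established for K. lactis. TetR is the sensible default, and plating both fusions in parallel would show whether the difference holds in this host.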